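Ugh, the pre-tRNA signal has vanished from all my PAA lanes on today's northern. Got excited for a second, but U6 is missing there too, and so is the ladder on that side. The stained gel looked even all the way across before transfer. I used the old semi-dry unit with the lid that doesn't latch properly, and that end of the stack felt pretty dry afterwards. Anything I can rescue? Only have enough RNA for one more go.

That's almost certainly a failed transfer on the dry side. PAA can't remove your ladder, and the gel was evenly loaded, so those lanes tell you nothing about pre-tRNA yet.

I'd try the rescue in this order:

1. If you still have the gel, restain it with SYBR Gold or ethidium bromide. RNA left at that end confirms the diagnosis. If the gel is intact, soak it in 0.5x TBE for 10 minutes and transfer onto fresh charged nylon straight away, since small RNAs diffuse.

2. Expose the original membrane for longer, or stain it with methylene blue once you've finished imaging. If there's no tRNA or 5S on that side, reprobing won't help.

3. Keep the good lanes as evidence that the probe works. A rescued blot can give you a qualitative look at the PAA samples, but don't quantify across the two transfers.

For the last go, use a wet tank or borrow a semi-dry unit that closes properly. Assuming this is a urea acrylamide gel, 30 V for about an hour in cold 0.5x TBE is a reasonable starting point for a mini tank. Soak the papers thoroughly and roll out bubbles at each layer. If you're stuck with the old unit, centre the stack, weight the lid evenly and keep the current modest to limit drying.

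Whichever you use, rehearse with expendable RNA loaded right across the gel, then stain both gel and membrane to check the transfer. On the real run, alternate untreated and PAA lanes and put ladder at both ends, so a bad patch can't mimic a drug effect. Keep the gel until you've checked the membrane, and probe for pre-tRNA before U6, as the weaker signal suffers more from stripping.

If you can spare 200 ng of each sample, hold it back for RT-qPCR of an intron-containing pre-tRNA as a fallback.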